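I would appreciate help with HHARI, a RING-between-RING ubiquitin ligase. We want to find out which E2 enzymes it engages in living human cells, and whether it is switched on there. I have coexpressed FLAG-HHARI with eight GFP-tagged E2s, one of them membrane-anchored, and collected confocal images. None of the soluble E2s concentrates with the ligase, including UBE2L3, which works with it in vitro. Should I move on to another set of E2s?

Keep your panel and change the tags, because brief ligase contacts can leave a genuine GFP-tagged partner diffuse. Self-associating tags allow inactive Parkin to accumulate on damaged mitochondria and trap its E2s, and the trapping also works for HHARI.

1. Mutate HHARI's catalytic cysteine to alanine to block transfer, and attach the oligomeric Ash tag.
2. Fuse each E2 to tetrameric Azami-Green, so that many weak contacts together produce foci. Preserve its catalytic cysteine for ubiquitin loading, and remove the membrane anchor, which could distort organelles.
3. Image each fusion with and without Ash-HHARI, since some form puncta unaided. Measure the share of each cell's green intensity in foci. Depolarization and mitochondrial overlap are specific to the Parkin version.
4. Use UBE2L3 as the positive control, with UBE2L3 F63R and unfused Azami-Green as negatives.
5. Verify that hits load ubiquitin, then assay ubiquitination with activated, catalytically intact HHARI across tenfold enzyme dilutions.

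Foci cannot tell you whether HHARI is switched on, because it binds E2 even while autoinhibited.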